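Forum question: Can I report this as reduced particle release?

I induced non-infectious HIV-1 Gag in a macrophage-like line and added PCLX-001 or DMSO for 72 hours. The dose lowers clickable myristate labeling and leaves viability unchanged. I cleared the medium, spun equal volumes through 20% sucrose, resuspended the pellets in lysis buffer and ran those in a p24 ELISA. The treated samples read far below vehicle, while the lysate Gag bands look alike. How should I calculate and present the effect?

Best answer: Yes, you can report reduced particle release, using the ordinary vehicle-normalized calculation.

A p24 ELISA becomes misleading with this drug when it is run on unfractionated medium. Gag that lacks myristate assembles poorly but can apparently still leave cells in soluble form. The antibodies detect that antigen too, so total p24 can climb while particles disappear. You loaded material that had passed through a sucrose cushion, which leaves soluble Gag behind. Your readings already represent particle-associated Gag, and you need no further separation.

Work through the numbers as follows.

1. Subtract the blank and convert absorbance to concentration with the standard curve, using only dilutions within its working range.
2. Multiply each concentration by its dilution factor and the resuspension volume to get the p24 in that pellet. Your starting volumes were equal, so these amounts are directly comparable.
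3. Divide each treated amount by the vehicle amount from the same experiment. This is relative particle release, and percent inhibition is 100 × (1 − that ratio).
4. Quantify the lysate Gag bands against a loading control, and divide treated by vehicle again. For release relative to expression, divide the pellet ratio by this cellular ratio. With similar bands, the adjustment should be small.
5. Plot each independent experiment with the mean and spread. If a treated sample falls below the quantification limit, report it as below that limit instead of as zero.

Label the axis "pelleted p24, relative to vehicle", and show the labeling and viability data alongside it. They establish that the drug reached its target at a tolerated dose, while the lysate blot shows that Gag was still available for assembly. Together, these support the conclusion that PCLX-001 reduced Gag particle release in your cells.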